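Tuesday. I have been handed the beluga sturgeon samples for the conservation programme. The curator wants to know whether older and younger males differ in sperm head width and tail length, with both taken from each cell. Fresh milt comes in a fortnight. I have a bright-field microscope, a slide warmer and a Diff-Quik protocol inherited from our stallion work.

My first impulse is to stretch the stallion schedule until I can see tails. But Russian sturgeon heads swell in Diff-Quik, fixed or not yet fully stained, and exposures brief enough to spare them leave the tails almost invisible. Plain eosin offers no escape. If beluga cells respond similarly, my widths would partly describe the staining. Processing both age groups together would not make them true sizes, and I have no established correction to subtract.

So I will order Spermac, which shows tails in Russian sturgeon while keeping dimensions near electron microscopy values. I need timers for 5 minutes of fixation, 15 minutes of drying at 37 °C, and 1 minute in each of A, B and C, each followed by tap water. Then I will dry the slides, photograph at 1000× and trace about 30 cells per male.

I am borrowing from slim evidence in another species, so the first sample gets an unstained comparison. If stained heads look rounder or wider, and less time only loses the tails, I will try another stain.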